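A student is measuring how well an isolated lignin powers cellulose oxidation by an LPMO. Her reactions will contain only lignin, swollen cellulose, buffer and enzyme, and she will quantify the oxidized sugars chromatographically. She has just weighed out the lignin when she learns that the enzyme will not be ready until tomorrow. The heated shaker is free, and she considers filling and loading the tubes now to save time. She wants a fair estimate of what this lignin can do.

**Question 1. What should she do today, and why?**

She should cap the dry lignin and leave the entire assembly until the enzyme is ready. With lignin as the only donor, a day of warm incubation with cellulose can depress the eventual yield, so she could underrate her material. This is surprising, because small phenolics in solution seem to deliver the electrons, and soaking ought to build them up. Nevertheless, keeping all the liquid does not prevent the loss. Whether the lignin or the cellulose changes is unsettled. Washing the soaked lignin is no remedy, since she could then expect only traces of product.

**Question 2. How should she run and read the assay tomorrow?**

She should bring everything together at once, using 10 mg/mL lignin, 2% w/v phosphoric acid swollen cellulose and 25 mg LPMO for each gram of cellulose. Each tube should get its enzyme equally soon after wetting, and nothing should be decanted. Shaking for 24 hours at pH 5 and 50 °C is a starting point that she can adapt to her enzyme.

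She should then compare oxidized sugar peaks on an anion-exchange column with those from enzyme-free and donor-free blanks. A 1 mM ascorbate control will probably give more product and several peaks of its own, which does not mean the lignin failed.

**Question 3. Could she ever justify filling the tubes early?**

Yes, she could after checking her own system. The advice has a small experimental basis, and experience elsewhere is mixed. Cooler or shorter waits are untested, and the penalty may not apply with added peroxide or a second reductant.

She should prepare replicate early and fresh mixtures, incubate both for the same period after adding enzyme, and subtract the blanks. She then divides the early mixtures' oxidized peak area by that of the fresh ones. Only a value around one or greater justifies the shortcut.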